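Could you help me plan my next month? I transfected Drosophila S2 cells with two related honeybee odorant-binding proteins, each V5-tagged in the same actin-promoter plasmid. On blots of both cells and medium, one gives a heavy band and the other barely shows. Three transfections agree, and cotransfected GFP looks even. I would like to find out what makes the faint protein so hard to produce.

Spend the first weeks recloning. A shared plasmid can hold back one coding sequence much more than its relative, so your gap could disappear in another backbone. Repeats and GFP cannot detect this, because each gene stays in the same surroundings.

1. Choose a second insect vector with a different 5′ untranslated region, checking the actual sequence between promoter and start codon.
2. Transfer both genes, preserving their V5 tags and Kozak sequences.
3. Transfect all four constructs together, using two DNA preparations of each. Blot sample dilutions so that heavy and faint bands are both measurable.
4. Correct for loading, calculate R = faint protein / abundant protein within each vector, and compare R across experiments.

If R shifts, relative expression depends on the vector. If it nears one, neither protein is inherently hard to produce. If the gap holds, mRNA and turnover measurements become worthwhile. Evidence for this effect is limited and does not tell us its frequency in insect cells, but these four constructs will test your case.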